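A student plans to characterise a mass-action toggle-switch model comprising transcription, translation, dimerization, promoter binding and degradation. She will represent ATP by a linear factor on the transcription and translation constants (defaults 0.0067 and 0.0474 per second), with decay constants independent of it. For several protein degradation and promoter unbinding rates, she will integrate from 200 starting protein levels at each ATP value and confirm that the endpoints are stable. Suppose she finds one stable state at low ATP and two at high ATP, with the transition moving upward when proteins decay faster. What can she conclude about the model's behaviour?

A toggle switch is bistable when each repressor can accumulate enough to hold the other gene off, with dimerization supplying the necessary nonlinearity. Protein abundance depends on synthesis relative to decay. Because ATP multiplies both transcription and translation while decay stays fixed, the unrepressed protein level rises roughly as the square of the ATP factor. At low ATP, neither repressor can dominate. At high ATP, either can. Faster protein decay lowers abundance, so more ATP is needed to reach the same repression.

Sampling starting points could miss a state with a very small basin of attraction. For a two-gene switch, however, 200 starts spanning both directions of dominance should find both states, except perhaps very near the transition. That would only blur the threshold slightly.

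She can conclude that, over the parameters tested, ATP controls a transition from monostability to bistability in this model, and that faster protein degradation raises the ATP level required. The modelled switch can store either of two states only when synthesis is strong enough relative to turnover.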